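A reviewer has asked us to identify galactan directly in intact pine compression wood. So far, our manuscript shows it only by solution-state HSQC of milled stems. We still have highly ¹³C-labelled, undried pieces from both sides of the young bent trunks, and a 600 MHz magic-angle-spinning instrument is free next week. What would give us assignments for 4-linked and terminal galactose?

Subtract opposite-wood slices from compression-wood slices at the two galactose C4 positions: 78.5 ppm for 4-linked units and 69.5 ppm for terminal units. Obtain them from identically acquired and processed cross-polarisation proton-driven spin diffusion spectra with 30 ms mixing. Balance the 89 ppm cellulose signals first, then show the reviewer that a full galactose pattern persists when that scaling changes.

Subtraction matters because this galactan is disordered and moves little, even in your undried pieces. Its broad resonances lie under cellulose, so mobility-based experiments and INADEQUATE would recover only parts of each residue.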